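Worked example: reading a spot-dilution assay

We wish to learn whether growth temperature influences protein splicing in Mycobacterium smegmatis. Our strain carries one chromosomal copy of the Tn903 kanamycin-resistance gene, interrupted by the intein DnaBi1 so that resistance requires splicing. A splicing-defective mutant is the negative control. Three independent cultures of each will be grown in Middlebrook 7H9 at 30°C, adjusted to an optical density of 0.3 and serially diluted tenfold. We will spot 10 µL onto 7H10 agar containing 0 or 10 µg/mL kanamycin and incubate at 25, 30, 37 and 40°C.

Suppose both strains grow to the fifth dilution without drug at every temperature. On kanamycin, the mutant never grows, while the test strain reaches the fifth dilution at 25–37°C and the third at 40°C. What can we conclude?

Let's start with what the spots measure. Without drug, both strains reach the fifth dilution everywhere, so 40°C alone causes no obvious loss of viability. The mutant never grows on kanamycin, so unspliced precursor gives no useful resistance. The test strain loses two tenfold steps at 40°C, which gives us roughly a hundredfold drop in plating efficiency on the drug.

Could heat be disabling the resistance enzyme after it has been spliced? To explain our result, it would have to lose much of its protective capacity between 37 and 40°C. But the Tn903 marker is routinely used for selection at 39–42°C, including in mycobacteria, at kanamycin concentrations above our 10 µg/mL. Splicing restores that enzyme's sequence, so simple heat inactivation is unlikely. The same reasoning argues against a large rise in kanamycin potency. An intein-free copy at the same locus would confirm this at our expression level, and we would expect it to grow normally.

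We should also ask how directly colonies track splicing. Survival has a threshold, so a modest fall in active enzyme could push most cells below it. That fall could come from slower splicing chemistry, or from precursor misfolding or being degraded before it splices. All of these lower the yield of spliced product, and our plates cannot separate them.

We can conclude that splicing-dependent resistance falls about a hundredfold at 40°C, most likely because productive DnaBi1 splicing is reduced in this reporter. From 25 to 37°C, splicing is sufficient for full plating at this dose, though it need not be equal across that range. The hundredfold figure describes survival, and we would need to measure precursor and product to put a number on splicing itself.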